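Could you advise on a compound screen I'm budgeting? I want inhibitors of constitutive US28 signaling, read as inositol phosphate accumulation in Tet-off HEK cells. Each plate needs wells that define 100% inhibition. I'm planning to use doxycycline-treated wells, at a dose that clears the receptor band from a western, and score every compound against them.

Define complete inhibition with receptor-null cells. US28 signaling falls far less than its protein, so your repressed wells may remain active and inflate the scores. Under matched treatment, calculate percent inhibition as 100 × (vehicle − compound) / (vehicle − null).

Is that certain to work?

The null certainly has no US28 activity, but you must confirm that your expressing cells signal above it. Assay the repressed cells alongside both. Accept them as a stand-in only if they match the null, and otherwise put knockout wells on every plate.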